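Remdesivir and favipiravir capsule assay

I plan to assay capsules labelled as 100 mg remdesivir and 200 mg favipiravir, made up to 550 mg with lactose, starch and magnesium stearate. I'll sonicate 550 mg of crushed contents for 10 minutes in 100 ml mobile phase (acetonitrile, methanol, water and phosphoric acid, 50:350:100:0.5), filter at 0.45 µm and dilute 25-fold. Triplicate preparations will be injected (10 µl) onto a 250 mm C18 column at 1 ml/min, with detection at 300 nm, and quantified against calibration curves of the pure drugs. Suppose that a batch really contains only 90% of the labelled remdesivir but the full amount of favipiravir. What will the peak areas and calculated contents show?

The remdesivir peak will have about 90% of the area expected for a full-strength capsule, and the favipiravir peak will be unchanged. The calculated contents will be about 90 mg of remdesivir and 200 mg of favipiravir, or 90% and 100% of label.

At full strength, extraction into 100 ml gives 1 mg/ml remdesivir and 2 mg/ml favipiravir, which become 40 and 80 µg/ml after dilution. Your batch will give 36 and 80 µg/ml. Within the linear range, area is proportional to concentration, and each drug is read against its own curve, so their different absorptivities do not matter. The small, polar favipiravir should elute well before remdesivir.

Could the other ingredients add to either peak and hide the shortfall? They would have to both co-elute and absorb appreciably at 300 nm, supplying about a tenth of the normal remdesivir signal to conceal the loss. Lactose, starch and magnesium stearate have no chromophore that absorbs meaningfully there, and most of the starch and stearate will stay on the filter. The solvents and phosphoric acid are also essentially transparent at that wavelength, and dissolving the sample in mobile phase minimises any injection disturbance.

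With typical repeatability of roughly 1–2%, your triplicate preparations should clearly reveal the 10% deficit in remdesivir.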